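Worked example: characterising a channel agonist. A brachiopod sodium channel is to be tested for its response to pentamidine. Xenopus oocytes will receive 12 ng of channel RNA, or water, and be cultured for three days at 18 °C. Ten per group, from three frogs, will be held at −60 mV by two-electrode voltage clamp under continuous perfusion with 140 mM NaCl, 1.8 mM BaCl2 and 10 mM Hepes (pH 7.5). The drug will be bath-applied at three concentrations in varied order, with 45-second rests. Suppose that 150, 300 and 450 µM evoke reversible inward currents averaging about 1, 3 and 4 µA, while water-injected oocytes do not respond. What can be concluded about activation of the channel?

Your clamp reports net charge crossing the membrane, so an inward current could be any cation entering or chloride leaving. Pentamidine is itself a dication at pH 7.5, which raises the possibility that it carries some of the current. However, even at 450 µM it is outnumbered about 300 to one by sodium. Allowing for its double charge, it would need to be several times more permeant than sodium to carry roughly a tenth of the signal, which is implausible for such a bulky molecule in a sodium channel. Partial pore block is more credible, and that would make you underestimate activation at the higher concentrations.

The other candidate is an endogenous conductance or drug-induced leak. If that were responsible, and the expressed channel were not being activated, water-injected oocytes should respond too. They do not. Expression can alter an oocyte's own currents, but reversible, graded responses of several microamperes would be a great deal to explain that way. Replacing calcium with barium also minimises the main potential amplifier, the calcium-activated chloride current.

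You can conclude that pentamidine reversibly activates the expressed channel in a concentration-dependent manner over 150–450 µM, with the current most likely carried by sodium. The smaller increase from 300 to 450 µM is compatible with approaching saturation, but three concentrations without a plateau do not establish an EC50, maximum response or binding mechanism. A wider concentration series would give you potency, and replacing sodium with NMDG would confirm the charge carrier, although the conclusion of activation does not depend on either.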